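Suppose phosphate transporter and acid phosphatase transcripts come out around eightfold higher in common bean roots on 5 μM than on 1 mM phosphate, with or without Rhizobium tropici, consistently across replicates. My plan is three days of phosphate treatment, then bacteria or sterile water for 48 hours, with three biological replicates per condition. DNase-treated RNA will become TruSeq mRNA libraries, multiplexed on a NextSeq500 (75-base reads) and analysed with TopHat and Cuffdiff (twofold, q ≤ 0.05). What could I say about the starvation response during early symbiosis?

My first thought is whether three days is long enough, since bean seeds carry substantial phosphorus reserves. That would be a serious worry if the markers barely moved. However, phosphate transporters and acid phosphatases are classic starvation genes, and a consistent eightfold difference would show that the roots are responding by harvest, five days into treatment. Reserves might limit the severity, so I would avoid claiming that the whole plant is depleted without measuring tissue phosphate.

The inoculum could also bring in phosphate, particularly if it is added in growth medium, whereas the controls receive only water. To overturn your reading, it would have to supply enough to switch the response off, and similar induction with and without bacteria argues against that. Washing the cells and resuspending them in water keeps the comparison clean.

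The more relevant limit is that only a small fraction of root cells engage with rhizobia by 48 hours. A change confined to responding root hairs or the underlying cortex could disappear in whole-root RNA. That restricts conclusions about those cells, but it does not undermine a root-level result. Your libraries can also show whether symbiotic signalling has begun, through induction of genes such as NIN and ENOD40, at least in the 1 mM plants.

You could therefore say that low phosphate induces a clear transcriptional starvation response in bean roots, and that this response remains active 48 hours after inoculation with R. tropici, at a broadly similar size for these markers. An eightfold change is comfortably within reach of your sequencing and thresholds. To claim that rhizobia have no effect on its size, you would need to estimate the phosphate-by-inoculation interaction, which Cuffdiff's pairwise comparisons do not provide. Whether low phosphate in turn weakens symbiotic signalling is a separate question, which you can address by comparing early nodulin induction at the two phosphate levels.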